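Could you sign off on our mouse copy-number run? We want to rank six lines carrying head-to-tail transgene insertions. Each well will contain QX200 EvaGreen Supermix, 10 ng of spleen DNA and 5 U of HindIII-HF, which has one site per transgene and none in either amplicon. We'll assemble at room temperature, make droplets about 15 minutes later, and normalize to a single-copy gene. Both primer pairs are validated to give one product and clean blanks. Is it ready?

With a DNA-binding dye most people would ask about primer dimers, but your validation covers those.

I'd look instead at the job you are fitting into the waiting time. When one reaction has to run in another's buffer, at whatever temperature the room provides, its performance under its own conditions is no guarantee. And if the final readout gives a believable number either way, nothing tells you that it stalled.

For you, that job is cutting each array into single transgenes. Copies that remain joined enter one droplet and register once, while the reference is counted normally. Your estimates should then be too low, by an amount I can't predict, and a line with many copies could rank alongside one with few.

So it needs one change. HindIII-HF leaves genomic DNA largely intact after 15 minutes at room temperature in that supermix, though it does cut there at 37 °C. Nobody has established why, and the evidence is narrow, so confirm it with your reagents.

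Make two 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, so that you can see it on agarose. Hold one on the bench and one at 37 °C for 15 minutes. Load them alongside untreated DNA and DNA digested in the enzyme's own buffer. The warmed sample should smear like the digested control. If it does, warm your plate the same way before generating droplets, make sure the blanks stay clean, and check one line against a predigested aliquot before ranking all six.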